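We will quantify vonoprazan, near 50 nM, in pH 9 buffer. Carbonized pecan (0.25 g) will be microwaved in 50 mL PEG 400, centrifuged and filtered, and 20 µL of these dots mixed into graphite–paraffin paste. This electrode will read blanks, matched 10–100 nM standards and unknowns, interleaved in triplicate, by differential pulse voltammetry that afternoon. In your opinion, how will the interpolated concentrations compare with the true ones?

This design rests on standards and unknowns giving the same current for the same concentration of vonoprazan. They share a buffer, an electrode and a measurement session, and the expected 50 nM lies well inside the 10–100 nM calibration range. The blanks establish the background from the paste and electrolyte.

Pecan is a variable starting material, and another synthesis could well give dots of different size and surface chemistry, changing the electrode's sensitivity. For that to bias these results, though, the standards and unknowns would have to be read with different batches. Here one dispersion goes into one paste, which reads everything. If this batch happened to give, say, 30% less current per nanomolar than another, both the calibration slope and the unknowns' net signals would be 30% lower, and the factor would cancel on interpolation. Batch variation would matter to someone reusing this calibration with a new preparation, which is not proposed.

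The measurement order is also sensible. Interleaving spreads any gradual change in the electrode surface over standards and unknowns alike, while the triplicates show how repeatable the readings are.

The interpolated concentrations should therefore agree with the true ones within the ordinary uncertainty of the replicates and the calibration fit, with no systematic shift from the batch of dots. An unknown containing 50 nM should read close to 50 nM.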